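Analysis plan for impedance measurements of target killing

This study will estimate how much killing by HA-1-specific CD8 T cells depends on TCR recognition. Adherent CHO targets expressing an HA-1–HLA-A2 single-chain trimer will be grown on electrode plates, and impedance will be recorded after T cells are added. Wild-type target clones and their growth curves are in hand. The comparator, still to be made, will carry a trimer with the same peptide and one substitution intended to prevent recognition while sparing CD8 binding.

The comparator will carry V152E, with positions assigned from the mature heavy chain. We will not default to the published hotspot K66A, since any recognition it spared would cause killing that we would wrongly subtract as background. Its potential to reduce expression, even of a tethered complex, would also confound recognition with ligand density.

Evidence for V152E is narrow and does not cover this TCR, so the comparator must qualify before use. Stable clones will be selected for high HLA-A2 staining equivalent to that of wild-type targets. In a three-hour coculture, CD107a, IFN-γ and TNF must each match the untransfected control, and a partial reduction will count as failure. Because killing accumulates, we will also compare mutant and untransfected targets over the full recording. If V152E fails, other helix substitutions will be screened in the HA-1 trimer.

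For each line, percentage cytolysis will be calculated as 100 × (1 − normalised cell index with T cells ÷ normalised cell index without T cells). Recognition-dependent killing will be the wild-type value minus the comparator value. The two trimers will be expressed in separate lines, because V152E complexes can amplify responses to agonist on the same cell.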